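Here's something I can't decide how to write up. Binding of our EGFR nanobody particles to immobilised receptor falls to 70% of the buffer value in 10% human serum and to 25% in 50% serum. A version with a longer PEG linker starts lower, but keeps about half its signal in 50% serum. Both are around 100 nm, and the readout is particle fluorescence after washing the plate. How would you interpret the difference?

My best reading is that adsorbed serum proteins mask the nanobody, and longer PEG reduces this, either by holding it clear of the corona or by limiting adsorption. Its lower starting signal could reflect fewer nanobodies per particle or partial burial in the PEG.

Compare absolute signals before calling it better, though. At equal particle number and brightness, the long linker only wins in 50% serum if its buffer signal exceeds half that of the short version.

Three checks would separate the main explanations:

1. For particle masking, preincubate particles in serum, wash, and assay in buffer. Persistent loss implicates a tightly bound corona, although recovery leaves a loose one possible.
2. For interference at the plate, expose only the receptor surface to serum, wash, and add particles in buffer.
3. For competition from soluble EGFR, deplete it from the serum and look for recovery.

Also check aggregation and fluorescence in serum, and subtract binding to receptor-free wells.

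Plot both absolute and normalised values, and avoid affinity claims, since a washed endpoint also reflects avidity and detachment. For now, you could write: "The longer linker reduced binding in buffer but improved retention in 50% serum (approximately 50% versus 25%), consistent with reduced masking by serum proteins."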